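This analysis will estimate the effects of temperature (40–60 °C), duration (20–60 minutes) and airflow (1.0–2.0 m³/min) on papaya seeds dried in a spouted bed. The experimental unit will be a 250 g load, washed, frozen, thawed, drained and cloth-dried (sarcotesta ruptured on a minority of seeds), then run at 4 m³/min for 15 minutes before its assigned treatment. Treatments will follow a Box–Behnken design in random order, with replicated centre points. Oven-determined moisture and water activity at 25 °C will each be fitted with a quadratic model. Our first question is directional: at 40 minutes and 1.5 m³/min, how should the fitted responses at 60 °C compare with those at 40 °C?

I start with the driving force. Air at 60 °C warms the seeds more, speeds diffusion within them and, for the same incoming humidity, has under half the relative humidity of air at 40 °C. All of this favours drier seeds.

Could the mixture of intact and ruptured sarcotestas obscure that? Leaking mucilage can make seeds clump and loads dry unevenly. However, the scatter would have to rival the effect of the full 20 °C range. Each load contains thousands of similarly handled seeds, and cloth-drying followed by 15 minutes of strong airflow should remove much of the stickiness. I would expect modest residual noise.

I also wonder whether that preliminary run leaves too little water for temperature to matter. Papaya seeds start very wet, so 15 minutes is unlikely to exhaust their internal moisture. Even near equilibrium, the hotter air would leave them drier.

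I therefore expect both fitted moisture and fitted water activity to be lower at 60 °C than at 40 °C. With the other factors at their centres, the difference is twice the coded linear temperature coefficient, which should be negative in both models. The water activity gap may be small if the seeds remain wet, because it changes little until loosely held water is gone.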